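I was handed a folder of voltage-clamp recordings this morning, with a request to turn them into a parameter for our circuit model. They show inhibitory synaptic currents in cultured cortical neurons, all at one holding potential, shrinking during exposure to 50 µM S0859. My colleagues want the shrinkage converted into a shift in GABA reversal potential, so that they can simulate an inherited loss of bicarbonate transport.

Current depends on conductance as well as driving force, and this dose of S0859 can wipe out GABA-A responses within minutes. I could end up modelling receptor blockade as transporter deficiency. Evidence for that block is slim, so I'll request isoguvacine responses in tetrodotoxin at several voltages, with chloride and pH controlled, before and during treatment. Fitting I = g(V − E_GABA) will show whether g falls beyond vehicle rundown. I won't supply a reversal shift until transporter knockdown produces one with conductance preserved. For now, I'll label the mechanism unresolved.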